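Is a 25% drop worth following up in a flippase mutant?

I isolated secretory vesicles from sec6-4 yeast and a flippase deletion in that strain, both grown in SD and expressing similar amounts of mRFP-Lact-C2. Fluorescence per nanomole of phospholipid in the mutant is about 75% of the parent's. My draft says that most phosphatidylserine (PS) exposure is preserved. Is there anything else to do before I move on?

Measure vesicles from PS-free sec6-4 cho1Δ cells with the same probe, and subtract their signal first. Grow all three strains together in separate SD cultures containing 1 mM ethanolamine, because background depends on medium and matched expression won't remove it.

Relative exposure is (r − b) / (1 − b), where r and b are the mutant and cho1Δ signals divided by the parent's. In SD, b may reach about two-thirds, which would leave your mutant only a quarter of normal exposure. That value is provisional, so measure b in each preparation and report the spread. The calculation assumes shared background and linearity.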